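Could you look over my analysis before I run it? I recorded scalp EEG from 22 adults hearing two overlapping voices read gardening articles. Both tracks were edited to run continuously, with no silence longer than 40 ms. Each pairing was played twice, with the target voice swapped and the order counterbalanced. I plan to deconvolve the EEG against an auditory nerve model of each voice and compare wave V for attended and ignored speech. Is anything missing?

Go ahead as planned. Extra care is needed when speech contains pauses of around half a second. These evoke attention-dependent cortical responses, which deconvolution smears into a baseline shift beneath wave V, so the EEG during them must be zeroed. Your silences last at most 40 ms, leaving no long gaps to mask. Each passage also serves in both roles, so acoustic differences are controlled. Deconvolve the unmasked EEG, confirm as usual that the baselines agree at negative lags, and compare the maxima between 4 and 9 ms.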